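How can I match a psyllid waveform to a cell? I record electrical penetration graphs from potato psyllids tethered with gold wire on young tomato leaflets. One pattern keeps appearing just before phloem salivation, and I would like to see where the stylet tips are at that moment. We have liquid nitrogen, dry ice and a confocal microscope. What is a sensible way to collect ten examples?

Freeze the psyllid through the leaflet. Nitrogen landing directly on a feeding insect tends to knock it loose, which pulls out the very stylets you need as a pointer.

Fix the attached leaflet and the wire's contact to one rotating holder. Let the psyllid settle on the underside, turn it gently until it hangs beneath, and confirm that the signal continues. When your pattern appears, pour onto the upper face with the recording running.

Cover with powdered dry ice at once and snip the leaflet into 95% ethanol at dry ice temperature. Allow at least two days there and one at −20 °C, then warm slowly. Look for stylets under a stereomicroscope even if the body has gone. Dissect from above to the phloem before trimming and staining, and accept only visible tips whose waveform lasted until freezing.

With aphids, half to two thirds of attempts still leave no stylets, so start by budgeting 20 to 30 freezes plus dissection spares. That guidance comes from practice with small aphids on thin melon leaves, and the advantage was never quantified. Pilot it with your psyllids. If your leaflets are thick, compare retention and tissue preservation from both sides, since cold may penetrate too slowly.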